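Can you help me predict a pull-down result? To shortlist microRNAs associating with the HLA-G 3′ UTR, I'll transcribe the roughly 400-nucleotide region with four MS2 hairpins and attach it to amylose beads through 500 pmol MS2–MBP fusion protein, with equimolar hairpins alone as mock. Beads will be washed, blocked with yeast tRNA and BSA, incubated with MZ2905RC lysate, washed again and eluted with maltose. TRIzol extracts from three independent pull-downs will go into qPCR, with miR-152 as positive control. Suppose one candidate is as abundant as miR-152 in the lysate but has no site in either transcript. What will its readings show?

I picture this candidate entering the lysate mostly as it lived in the cell, held inside Argonaute with its seed exposed for pairing. During incubation it bumps into beads, fusion protein, hairpins and the HLA-G sequence, but without a site each encounter is brief. miR-152 makes the same collisions, finds its match and stays much longer. Each wash then removes most of the candidate remaining in the trapped liquid, while much of the paired miR-152 stays behind.

My main question is whether the longer bait could collect the candidate regardless of sequence. At equal molarity it presents roughly four or five times as much RNA as the hairpins alone, offering more surface for Argonaute or other RNA-binding proteins. If all background scaled with length, I could get a severalfold ratio. That would require weak contacts to survive washing and outweigh the background from beads and MS2–MBP, which both samples share. The tRNA and BSA reduce such sticking, and maltose preferentially releases the fusion protein and its cargo, leaving much of the bead-adsorbed material behind. A small excess is plausible, but I would not expect it to approach site-directed capture.

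I also consider what happens when so few molecules reach the qPCR. Near the detection limit, a difference of a cycle or two can look like two- to fourfold enrichment, and an undetected mock makes the ratio meaningless. Looking at recovery relative to input would show that both amounts are still tiny.

I therefore expect the candidate to be readily detected in the input, at a level similar to miR-152, but to give late or undetectable signals in both the HLA-G and mock eluates. Where measurable, its bait-to-mock ratio should be near one or slightly above, while miR-152 should show clear enrichment and far greater recovery on the HLA-G bait. The candidate should drop off your shortlist.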